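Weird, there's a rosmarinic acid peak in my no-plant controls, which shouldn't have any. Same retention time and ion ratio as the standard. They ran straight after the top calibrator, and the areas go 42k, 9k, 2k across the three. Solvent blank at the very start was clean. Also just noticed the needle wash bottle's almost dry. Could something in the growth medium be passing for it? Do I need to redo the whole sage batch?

This is almost certainly carryover from the top calibrator, probably made worse by the nearly dry needle wash, and you're unlikely to need to re-extract the sage. The signal drops about four to fivefold with each injection, which is typical washout. Something in the medium would give similar areas in all three controls, and would be unlikely to match both retention time and ion ratio.

Refill the wash with fresh solvent, such as 50 to 80% methanol, prime it thoroughly and inject blanks until clean. Then run the three controls, followed by the top calibrator and three blanks. Use fresh aliquots of the controls if you have them, as a dirty needle can contaminate vials. Clean controls settle it, and the blanks tell you whether the wash is fixed. Aim for the first blank to be below 20% of your lowest calibrator's area.

If carryover persists, lengthen the needle wash and the high organic hold, then check the needle seat and rotor seal. A gradient run without an injection helps here, as a peak in that points towards the column. If the blanks are clean but fresh controls still show a steady peak, extract unused medium alongside a reagent blank to find where the contamination enters.

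For the existing batch, divide 42k by the top calibrator's area to estimate the carryover fraction. Multiply each injection's area by that to see roughly what it added to the next. Keep results where that is under about 5% of the sample's peak, and reinject the rest with fresh calibrators and QCs instead of subtracting it. Sage is rich in rosmarinic acid, so many samples may be unaffected, but check low ones following high ones, and the low calibrators. If QCs failed or carryover worsened as the bottle emptied, reinject the whole sequence.

Keep the extracts cold and dark until then, and in future put two blanks after the top calibrator.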